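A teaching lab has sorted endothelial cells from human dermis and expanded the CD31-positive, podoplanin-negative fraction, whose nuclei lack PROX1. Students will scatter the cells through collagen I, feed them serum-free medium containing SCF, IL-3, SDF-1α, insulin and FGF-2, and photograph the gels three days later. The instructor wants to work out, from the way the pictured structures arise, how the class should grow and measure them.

The absence of podoplanin and PROX1 identifies these cells as blood endothelium. Tube area accumulates when single cells hollow out, connect and stay connected. Dermal lymphatic cells largely stall as cords in this medium, which is why they receive forskolin, IBMX, SB239063 and tubacin from the outset. Blood endothelial cells complete the process on the five factors alone. It follows that the planned feed is sufficient and that area can be read normally. Fix at 72 hours, confirm lumens in cross-section, and average the traced tube area over predetermined fields in each gel.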